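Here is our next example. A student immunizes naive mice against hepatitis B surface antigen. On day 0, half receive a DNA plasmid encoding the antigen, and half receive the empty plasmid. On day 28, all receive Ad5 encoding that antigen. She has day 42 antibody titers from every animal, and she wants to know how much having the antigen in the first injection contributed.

When would an empty control mislead us? It does so when Ad5 comes before Ad5. The first exposure usually dampens antibody and CD8 responses to the encoded antigen, although antibodies occasionally climb. Results vary by lab, so there you would make buffer your main comparator and check the vector's effect on each readout.

But look at day 0. She injected plasmid. Both groups meet adenovirus for the first time on day 28, so her control suits her question. Subtract its mean log titer from the primed group's, attach a confidence interval, and report the fold change.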